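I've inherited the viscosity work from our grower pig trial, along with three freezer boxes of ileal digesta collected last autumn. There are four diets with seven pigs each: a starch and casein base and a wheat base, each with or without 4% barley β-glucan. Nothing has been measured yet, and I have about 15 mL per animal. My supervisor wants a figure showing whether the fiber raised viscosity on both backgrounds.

My instinct is to protect these samples by never letting them warm up, but that could cost me the answer. Once frozen, β-glucan digesta can read just like control digesta. The likely explanation, still unconfirmed, is that gentle thawing leaves the polymer aggregated.

So I need two numbers per pig. I'll thaw, mix and spin at 12,000 × g for 10 minutes, then give half the supernatant 10 minutes at 80°C in a screw-cap tube. After mixing and cooling, I'll run it beside the untouched half at 20°C and 129 s⁻¹.

Can I skip heating the controls? No, because they can about double, and I'd be crediting that rise to the fiber. Within each base, I'll subtract heated control from heated treatment. The figure will show both preparations on a log axis.

Spinning might also remove aggregates, so I'll first try heating some whole digesta, remembering that this could extract previously undissolved polymer, and then stick to one order. With nothing fresh for comparison, my caption can only claim recoverable thickening capacity.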